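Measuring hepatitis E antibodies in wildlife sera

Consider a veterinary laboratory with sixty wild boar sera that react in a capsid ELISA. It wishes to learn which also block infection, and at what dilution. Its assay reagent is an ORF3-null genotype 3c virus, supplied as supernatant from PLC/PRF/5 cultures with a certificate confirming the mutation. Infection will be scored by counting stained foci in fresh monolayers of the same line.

The producer cell determines how this reagent must be handled. ORF3 ordinarily promotes release in a host membrane, and without it A549/D3 cells release very little virus. PLC/PRF/5 cells, by contrast, release nearly normal quantities that are still quasi-enveloped. The membrane survives pelleting and hides the capsid so effectively that a serum with a titer in the thousands may appear negative. The mutant thus requires the same detergent treatment as wild type.

Begin by mixing clarified supernatant with aqueous 10% (w/v) sodium deoxycholate in a ratio of nine to one. Incubate this 1% mixture at 37°C for 2 hours beside a mock-treated sample. Centrifuge in a 50 kDa polyethersulfone ultrafiltration device at about 3,300 × g for 10 minutes and collect the retained material. Apply similarly processed virus-free medium to the readout cells, adding buffer exchanges if it causes damage.

Verify membrane removal on 10–60% iodixanol gradients, run for 4 hours at 255,000 × g and 4°C. Viral RNA should peak near 1.17 g/mL without treatment and near 1.24 g/mL with it. The shift matters more than either value.

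Next, measure the treated stock in focus-forming units, because the mutant requires roughly five times as many genomes per focus as wild type. A reasonable pilot combines 100 units with fourfold serum dilutions for 1 hour at 37°C before inoculation. Examine known positive and negative sera against both preparations first. Graded inhibition confined to the treated preparation reveals shielding, while irregular infection throughout a positive series suggests residual envelope. Once the controls behave, test the boar sera and record the reciprocal dilution that reduces foci by half.

These recommendations rest on one strain and few sera. Repeat the checks for other strains, producer lines or lysates, omitting detergent only when untreated virus is already dense and equally neutralizable. The titers do not demonstrate immunity to circulating enveloped virus.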